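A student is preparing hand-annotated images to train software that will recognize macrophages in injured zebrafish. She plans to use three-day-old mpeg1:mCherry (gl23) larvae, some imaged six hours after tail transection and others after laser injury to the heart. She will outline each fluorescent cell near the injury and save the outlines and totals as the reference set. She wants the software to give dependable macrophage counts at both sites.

**Question 1. Why would labeling every red cell as a macrophage spoil the reference set?**

Some neutrophils also express the gl23 reporter, so the software would learn to call them macrophages. With mpx:GFP (i114) present, about a seventh of all labeled cells at a six-hour tail wound can be expected to show both colors, enough to raise a macrophage total by around a third. These cells are unlikely to be macrophages that have swallowed neutrophils, since their green signal fills the cytoplasm and they move like neutrophils. More careful outlining would leave the mistake intact.

**Question 2. How should she produce the annotations?**

She should first cross gl23 to i114 and pick larvae with both transgenes. She then takes two-channel stacks through the entire injured tissue, with single-reporter siblings as controls for thresholds and bleed-through. Each site needs a fixed counting region, which in the tail can run from the end of the caudal vascular loop to the cut.

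Working through individual slices, she tags cells as red-only (R), green-only (G) or double-positive (D), reserving D for one outline filled by both colors. Cells lying on top of each other get separate tags, and a red cell with only green specks inside stays in R.

Most importantly, only R is annotated as macrophage, while G and D are both annotated as neutrophil. She totals these per larva and records D/(R + G + D) per group. D/R gives the overcount her original plan would have caused.

**Question 3. Could one correction factor serve both sites, and how can she check her labels?**

It could not. Overlap is likely to be only a couple of percent at injured hearts, as it is at tail wounds with mpx:mCherry and mpeg1:GFP. These expectations come from just one laboratory, so she needs her own measurements. Short movies should show D cells to be quicker, rounder and less wandering than R cells. A csf1r reporter, with pigment cells left out, provides an independent check on important macrophage results.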